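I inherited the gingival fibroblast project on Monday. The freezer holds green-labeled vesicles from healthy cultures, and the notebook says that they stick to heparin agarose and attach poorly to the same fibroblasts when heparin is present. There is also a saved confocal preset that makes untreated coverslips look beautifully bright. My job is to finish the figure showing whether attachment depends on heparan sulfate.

That preset worries me. Heparin competition doesn't tell me what the native chains do, and they may actually keep vesicles away. If so, heparinase on either the cells or the vesicles could give me twice the signal or more, which clipped pixels would hide. I'll digest each side separately, confirm the loss, and tune the detector on a digested coverslip, aiming for a linear response across 0.1 to 5 times mock. Brighter means a likely barrier, while dimmer suggests an anchor. Other groups' results vary, so I must see which way ours goes.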